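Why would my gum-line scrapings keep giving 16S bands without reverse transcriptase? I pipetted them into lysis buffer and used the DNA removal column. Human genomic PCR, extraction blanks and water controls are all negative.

Most likely, plaque bacteria are surviving lysis and carrying DNA past the removal column, which only catches released DNA. Human cells lyse easily, hence their negative PCR. Your clean blanks argue against reagent contamination.

Break the bacteria first. Vortex in lysis buffer (350 to 600 µL RLT Plus for RNeasy Plus) with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes, spin at 12,000 g for 1 minute, and load the supernatant onto the removal column. This is a sputum method, so compare split scrapings with and without beads, using less material if bands persist.

For existing RNA, try TURBO DNase for 30 minutes at 37 °C, remove the enzyme and retest beside an untreated aliquot. Losing the band confirms DNA, but one digest may not suffice, and repeating it costs RNA.

Check by qPCR if possible, because endpoint PCR makes traces look substantial. A no-RT signal ten cycles behind the RT reaction represents about 0.1% and is usually negligible for 16S measurements. For host transcripts, traces are harmless, but substantial DNA inflates absorbance, so you add less RNA than intended.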